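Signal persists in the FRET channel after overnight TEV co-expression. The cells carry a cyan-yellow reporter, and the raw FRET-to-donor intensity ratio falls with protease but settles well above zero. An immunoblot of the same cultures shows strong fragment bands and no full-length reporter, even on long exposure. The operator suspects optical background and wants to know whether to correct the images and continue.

Lingering FRET can mean uncut substrate when a TEV site is crowded by a folded domain, even after a night with the protease. That would leave a full-length band on the blot. Here the band is absent, so cleavage is essentially complete and background is the sensible explanation. Raw ratios stay above zero because donor emission enters the FRET channel and the donor excitation light also excites some acceptor.

Apply the routine correction. Image donor-only and acceptor-only cells with the experimental settings, and subtract background from every channel. In donor-only cells, divide the FRET-channel signal by the donor signal to obtain a. In acceptor-only cells, divide it by the directly excited acceptor signal to obtain b. For each reporter cell, calculate corrected FRET = FRET-channel signal − a × donor signal − b × acceptor signal.

Expect values near zero with protease and clearly positive values without it. Continue with the present construct and dose, since adding a spacer or more protease would not remove optical background.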